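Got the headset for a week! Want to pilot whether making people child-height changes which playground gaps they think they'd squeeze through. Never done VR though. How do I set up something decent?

I'd use Unity's VR template with OpenXR, comparing normal and lowered viewpoints within each person.

1. Build textured ground, two tall posts and some familiar playground equipment, at one unit per metre.
2. Use floor-level tracking and lower the rig until standing eye height is 1.05 m. Don't scale it, which also changes eye separation. Hide virtual hands.
3. From 2 m away, show 15 to 50 cm gaps in 5 cm steps, four times each per height, shuffled. Ask "Could you squeeze through sideways?" without feedback.
4. Run about eight adults, counterbalancing height order, with two minutes to acclimatise each time. Stop if anyone feels queasy.
5. Compare widths giving 50% yes. Lowering should make narrower gaps seem passable.

Try it yourself by day three, checking that a controller on the real floor reads zero height in the normal condition.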